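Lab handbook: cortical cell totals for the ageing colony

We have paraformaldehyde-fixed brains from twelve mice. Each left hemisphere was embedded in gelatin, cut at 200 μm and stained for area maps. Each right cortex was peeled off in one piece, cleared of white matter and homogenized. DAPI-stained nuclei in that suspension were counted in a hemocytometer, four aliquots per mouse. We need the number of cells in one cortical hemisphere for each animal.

1. Confirm which tissue supplied the nuclei, because its handling determines the calculation. Cortex that is sectioned and divided into many small regions before homogenization can give totals about 25-30% too low, and needs calibrating against an unsectioned hemisphere. Our counted cortices entered the homogenizer whole, so the ordinary calculation applies.

2. Check that the four aliquots agree, since wide scatter suggests clumping or poor mixing. If they disagree, remix and recount.

3. Divide the mean count by the chamber volume examined, in milliliters, and allow for any dilution. This gives nuclei per milliliter of the original suspension.

4. Multiply by the suspension volume. That suspension represents the entire right cortex, so the product is the total we need.

5. Report this number without a sectioning correction. The sliced left hemispheres contributed nothing to the count, and applying a factor meant for dissected slices would inflate it.

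6. Record the cortical boundaries and the removal of white matter, so that others can compare equivalent tissue. Then average across mice as usual.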